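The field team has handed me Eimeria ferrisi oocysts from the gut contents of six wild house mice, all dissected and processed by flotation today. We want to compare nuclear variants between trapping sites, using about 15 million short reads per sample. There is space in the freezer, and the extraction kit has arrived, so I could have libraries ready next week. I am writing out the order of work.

Shotgun reads are shared among all the DNA in a tube, and in fresh oocyst preparations very little of that may be the parasite's. Next week's libraries could come back below 1×, which is useless for calling variants. About five weeks of storage can bring the same sequencing effort to several-fold coverage or better, probably as mouse and microbial DNA degrades. Freezing today should stop that process.

So all six go into 2% potassium dichromate on a shaker at about 21°C. I will check sporulation on day three, but leave them there, because the later weeks supply most of the gain. Mitochondria and apicoplasts should still account for only a small percentage of parasite reads. After week five I will wash, disrupt with 0.5 mm glass beads and extract.

I cannot assume mouse coccidia behave exactly like chicken ones, and even there the best duration is unknown. Weekly aliquots from my richest sample will show by qPCR when nuclear copies per nanogram flatten out. A shallow pilot will then set the read numbers.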